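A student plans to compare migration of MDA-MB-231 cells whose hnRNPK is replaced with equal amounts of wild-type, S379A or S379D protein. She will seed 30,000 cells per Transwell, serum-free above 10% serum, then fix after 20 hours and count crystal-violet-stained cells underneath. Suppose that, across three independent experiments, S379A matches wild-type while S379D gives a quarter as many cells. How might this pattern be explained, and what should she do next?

I first wonder whether fewer cells underneath could just mean less growth. MDA-MB-231 cells double roughly every 25 to 35 hours, so in 20 hours wild-type could increase about 1.5 to 1.7-fold, and probably less when seeded without serum. Even complete arrest of S379D would leave it at around 60% of wild-type, well above 25%. To explain the rest without a movement defect, more than half its cells would have to die or fail to attach, which should be obvious on an unswabbed insert.

Next I ask whether the assay could saturate and hide a difference between S379A and wild-type. Assuming a 6.5 mm insert with 8 µm pores, there are roughly 30,000 pores for 30,000 cells, and pores can be reused. The serum gradient fades over hours, but it does so for every line. A ceiling would matter if most cells had crossed or the underside were crowded, which she can see directly. It would also tend to shrink the fourfold gap, so it cannot be its source.

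I would therefore read this as a real migration defect in S379D. The simplest explanation is that negative charge at position 379, mimicking phosphorylation, weakens a pro-migratory function of hnRNPK or gives it an inhibitory one. S379A would match wild-type if little of the wild-type protein is phosphorylated under these conditions, although aspartate could also disturb the protein in a way that phosphate does not.

Her next step should be to measure S379 phosphorylation with a Phos-tag gel or mass spectrometry, then raise it and ask whether wild-type cells slow while S379A cells resist. Single-cell tracking, with attachment and viability counts alongside, would separate speed from directionality. Comparing localisation and RNA or protein partners across the three lines would then start to reveal the mechanism.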